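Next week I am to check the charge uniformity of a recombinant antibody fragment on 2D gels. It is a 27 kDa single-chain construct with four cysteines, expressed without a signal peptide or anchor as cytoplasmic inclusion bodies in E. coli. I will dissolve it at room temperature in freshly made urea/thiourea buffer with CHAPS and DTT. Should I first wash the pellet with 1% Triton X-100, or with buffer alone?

Carbamylation could add false charge forms, but fresh, unheated urea keeps that small.

I would be removing lipid from around a misfolded aggregate, and that can backfire when the aggregate is rooted in the lipid. In yeast membranes, Triton can enlarge clumps of single-pass proteins until focusing buffer fails on them, probably by letting their transmembrane segments touch. Is anything of mine rooted that way? These are conventional bacterial inclusion bodies, deposited in the cytoplasm from a chain with no anchor. The membrane in my pellet is merely debris, and removing it is what the standard wash was designed for.

Buffer alone would leave more of that debris, so I'll take the Triton. I will wash twice at 1%, resuspending thoroughly, rinse once in plain buffer as usual, and dissolve the pellet for focusing.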